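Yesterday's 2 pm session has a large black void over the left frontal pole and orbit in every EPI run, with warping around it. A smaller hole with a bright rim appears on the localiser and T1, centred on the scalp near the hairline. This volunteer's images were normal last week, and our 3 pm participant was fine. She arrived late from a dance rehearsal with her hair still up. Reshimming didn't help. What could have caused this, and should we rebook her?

The likeliest cause is a steel hairpin or clip left in from her rehearsal, and yes, you should rebook her once it's accounted for. A small piece of steel disturbs the field over several centimetres, far too steeply for shimming to correct. EPI is especially sensitive, hence the large void and warping, while the smaller hole with its bright rim of displaced signal marks where the object sat. Her normal scan last week points to something new, and the clean 3 pm session clears the scanner.

Ring her today and ask what was in her hair at the left hairline, and whether she felt any tugging or warmth or has noticed a mark. If there were no pins, ask about elastics with metal joins, hairpiece clips, glitter and root concealer, which can contain iron oxide. Those just need removing or washing out. If nothing explains it, ask about any injury or procedure since last week, and have your MR safety lead clear her before she goes near the magnet again.

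Either way, report it through your local safety procedure, because metal appears to have got past screening, even if she felt nothing. Any soreness or redness should be looked at. Ask the MR staff to check the bore and head coil for stray pins too.

I'd write off yesterday's functional runs, since distortion correction can't restore lost signal and the warping will extend beyond the visible hole. Use last week's T1 if you have one. If the task involves learning or stimuli that must be new to her, you'll need an alternative version or a replacement participant.

For the repeat, ask her to come with her hair down and free of products, and no makeup. Have her run her fingers through it, and use a ferromagnetic detector if you have one, however late the session is running. Then look at the localiser and a few EPI volumes before starting. If you see a focal hole at the scalp, bring her out slowly and check again.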